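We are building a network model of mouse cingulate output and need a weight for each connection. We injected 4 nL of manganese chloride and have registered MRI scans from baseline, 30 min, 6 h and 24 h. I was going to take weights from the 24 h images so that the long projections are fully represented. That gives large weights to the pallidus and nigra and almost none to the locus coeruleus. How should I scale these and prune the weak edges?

Manganese crosses a mouse brain within a few hours, while a nanoliter deposit nearly vanishes within a day. Your 24 h image therefore favors regions that are still being supplied. Pruning from it could delete a real brainstem projection and promote relayed signal to a strong direct edge.

First check arrival by dividing each path length by about 5 mm/h, and confirm that your injection sites faded. Normalize intensities and calculate 100 × (S(t)/S(30 min) − 1) from each region's mean signal S at both delayed times. Test the change with a mixed model, treating animal as a random effect.

Retain regions that enhance at 6 h and then decline as candidate direct targets, as I expect for the locus coeruleus, once you have excluded ventricular spillover. Take their provisional weights from 6 h. Flag continuing gains in the pallidus and nigra as possibly relayed through the striatum.

This division has thin support, and the directly innervated striatum can also keep accumulating. Confirm edges against anatomical tracing before you scale or prune them.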